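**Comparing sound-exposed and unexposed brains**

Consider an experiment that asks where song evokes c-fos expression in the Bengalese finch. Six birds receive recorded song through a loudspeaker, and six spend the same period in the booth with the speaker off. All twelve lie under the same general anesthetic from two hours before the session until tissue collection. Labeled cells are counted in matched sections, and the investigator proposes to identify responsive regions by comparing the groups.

A hasty playback map can mislabel movement areas as auditory, because awake birds may hop to song and hopping induces activity genes around the song nuclei. Such experiments need a stillness criterion and spare birds.

These finches, however, were anesthetized throughout, so playback could not set them hopping. The proposed comparison is appropriate, with no movement exclusions or extra animals. Calculate one labeled-cell density per region per bird, compare the groups, and correct for the number of regions tested. Report increases as responses to sound under anesthesia, which can dampen gene induction.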